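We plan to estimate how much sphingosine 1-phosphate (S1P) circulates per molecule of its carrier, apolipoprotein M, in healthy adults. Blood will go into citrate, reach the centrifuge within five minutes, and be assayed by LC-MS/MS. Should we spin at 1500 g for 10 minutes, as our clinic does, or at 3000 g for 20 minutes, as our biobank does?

The usual fear is that cells will leak S1P while the tubes wait, but yours will hardly wait at all.

Look instead at the option that drives a preparation step much further. Benefits often peak at middling effort, after which side effects overtake them. In yeast, two strong DNA nicks flanking a repeated gene can add fewer copies than a strong nick and a weaker one, possibly because simultaneous breaks hinder repair.

Your benefit is the removal of S1P-rich platelets. Once they are gone, 20 minutes at 2000 g or more can raise plasma S1P slightly, possibly by release from compressed red cells. You would then overstate the S1P per carrier molecule.

Take the clinic's 1500 g for 10 minutes, but check it, because laboratories differ both in platelet clearance and in whether they see this rise. Split several donors' blood between the settings, count residual platelets and compare S1P. Expect the clinic's spin to read lower only if it clears the platelets. If many remain, re-spin the separated plasma at 15,000 g for 10 minutes before freezing.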